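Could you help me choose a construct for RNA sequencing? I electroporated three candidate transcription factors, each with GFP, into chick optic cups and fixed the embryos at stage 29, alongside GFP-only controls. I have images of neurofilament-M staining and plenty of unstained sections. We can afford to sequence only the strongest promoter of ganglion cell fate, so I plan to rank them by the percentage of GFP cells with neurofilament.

Recount before you commit the money. Young neurons of all retinal classes pass through a neurofilament-M-positive phase, so your winner could be a factor that promotes amacrine fate or neurogenesis generally. RA4 shares this flaw, and selecting inward-migrating cells still admits amacrine and horizontal precursors.

1. Choose sections with electroporated patches at comparable positions, 50–600 µm from the optic nerve head.
2. Label GFP, Islet1, Prox1 and choline acetyltransferase (ChAT).
3. For each embryo, count GFP cells that express Islet1 but neither Prox1 nor ChAT, and divide by all GFP cells. Prox1 eliminates horizontal cells, while ChAT eliminates cholinergic amacrine cells, which may already be present at stage 29. If channels are limited, cross-check with Brn3a on neighboring sections.
4. Check for Islet1 overlap with AP2α under every construct, since a transcription factor could alter the markers themselves.
5. Rank the corrected fractions against the GFP-only control.

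These fractions estimate identity without tracing lineage. A construct that raises only neurofilament labeling has given you no evidence that it promotes ganglion cell fate.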